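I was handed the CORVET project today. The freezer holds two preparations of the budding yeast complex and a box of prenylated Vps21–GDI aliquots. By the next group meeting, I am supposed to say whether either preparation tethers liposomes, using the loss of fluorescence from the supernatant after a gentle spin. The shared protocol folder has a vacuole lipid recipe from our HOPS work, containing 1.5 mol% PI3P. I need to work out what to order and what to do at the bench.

The decision that matters most is the PI3P. HOPS tolerates many compositions once its Rab is present, but CORVET also depends on the lipids and needs around 10 mol% PI3P. If I copy our recipe, I could condemn two good preparations. I will budget for nearly seven times our usual amount and make room by cutting PC.

Could I skip the other ingredients? No, because bare dilinoleoyl PC/PE fails even with plentiful PI3P, and it is unclear which missing components matter. Palmitoyl-oleoyl substitutes also fail, possibly because they pack too tightly.

1. I will mix, in mol%, 37.6 dilinoleoyl PC, 18 dilinoleoyl PE, 18 soy PI, 10 long-chain PI3P, 4.4 dilinoleoyl PS, 2 dilinoleoyl PA, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE.
2. I will dry and rehydrate the lipids, then extrude to 100 nm.
3. To load the Rab, I will add one Vps21, as its GDI complex, per 1,000 lipids, with 1 mM GTP and 20 mM EDTA. After 30 minutes at 30 °C, I will add 25 mM magnesium chloride.
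4. Each preparation gets 10 minutes at 27 °C, at 100 nM CORVET and 0.17 mM lipid. Buffer-only and Rab-free tubes go alongside.
5. I will read the fluorescence, spin for 5 minutes at 2,500 × g and read the supernatant.
6. I will calculate the tethered fraction as 1 − (second reading / first reading) and compare it with both controls.

The 10% figure rests on little evidence and may move with curvature, Rab density or protein concentration. If there is lipid to spare, I will try 2, 6, 10 and 12%, with PC at 47.6 minus each value.

Should the signal be weak, I will recheck the PI3P and background lipids before doubting the protein. HOPS with Ypt7 could verify my handling, but it cannot tell me whether these membranes suit CORVET.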